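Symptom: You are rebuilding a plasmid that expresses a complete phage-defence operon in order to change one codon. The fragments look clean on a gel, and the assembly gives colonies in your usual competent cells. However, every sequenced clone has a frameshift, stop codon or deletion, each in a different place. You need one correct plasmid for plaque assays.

Change the host before picking more colonies. An active defence system may harm a standard cloning strain, so that cells carrying broken copies are the ones that grow. Transform the assembly reaction directly into a strain known to keep the wild-type operon intact and restrict phage, even if it is less competent. Sequence whole plasmids and store them in that strain. Evidence for this explanation is limited, so check it by putting a wild-type assembly into your original cells. If that also comes back damaged, the host is the likely cause.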